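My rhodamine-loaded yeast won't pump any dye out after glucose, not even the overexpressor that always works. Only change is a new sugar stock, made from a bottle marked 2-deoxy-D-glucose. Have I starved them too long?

The sugar is almost certainly the problem, rather than the starvation. 2-Deoxy-D-glucose is phosphorylated but cannot fuel glycolysis, so it drains the ATP the pumps need. It belongs in the starvation step, and even an overexpressor won't pump on it.

Make a fresh 20% stock of ordinary D-glucose (dextrose). Wash the loaded cells twice in glucose-free buffer, then add it to 2%, keeping a no-sugar control. The overexpressor should release dye within 10 to 20 minutes.

Today's cells may recover after washing, but use a fresh culture for data you intend to keep. Only if that also fails would I check viability and shorten the starvation. Relabel the suspect stock so nobody else uses it as glucose.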